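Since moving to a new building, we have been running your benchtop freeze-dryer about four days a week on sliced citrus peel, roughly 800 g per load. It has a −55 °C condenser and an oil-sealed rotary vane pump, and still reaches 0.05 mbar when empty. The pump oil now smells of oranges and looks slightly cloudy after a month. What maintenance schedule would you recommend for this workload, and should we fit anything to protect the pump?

Change the oil now, as water and peel oil (mostly limonene) are reaching it. Reaching 0.05 mbar suggests the pump is still healthy.

1. For each load, freeze the peel thoroughly, precool the condenser and warm the pump for 30 minutes.
2. Afterwards, run the isolated pump on gas ballast for 30 to 60 minutes. Defrost, drain and wipe the condenser.
3. Weekly, inspect the oil, seals and any acrylic, which limonene can attack.
4. Change the oil every 200 running hours initially, or sooner if cloudy.
5. Service the pump annually.

Fit an activated carbon inlet trap, renewing it when the smell returns, and an exhaust mist filter vented to extraction. If the oil still fouls quickly, add a dry ice trap or consider a chemical-resistant dry pump.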